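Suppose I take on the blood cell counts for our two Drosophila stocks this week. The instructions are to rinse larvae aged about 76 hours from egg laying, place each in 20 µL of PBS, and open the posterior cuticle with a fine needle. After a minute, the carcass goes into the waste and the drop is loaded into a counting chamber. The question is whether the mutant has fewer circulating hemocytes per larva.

A snap verdict that these larvae belong under oil would confuse a terminal bleed with an injury experiment. The age, needle and PBS certainly look familiar. Early third instars punctured in buffer can push out gut and fat body, which ruins animals meant to go back on food and be sampled hours later. For that job, mineral oil would be the first thing I tried, since it may keep them intact.

But my carcasses go into the waste after a minute. Nothing has to heal, form a clot or live until tomorrow. This is a terminal dissection whose sample is the liquid around the animal, and I need the hemocytes dispersed in a known aqueous volume for the chamber. Under oil, the hemolymph would sit as a tiny bead that I would have to recover and dilute anyway. Comparing survival between media would answer nothing I have been asked.

I will bleed each larva into 20 µL of PBS as written, treat both stocks alike, and count each drop promptly.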